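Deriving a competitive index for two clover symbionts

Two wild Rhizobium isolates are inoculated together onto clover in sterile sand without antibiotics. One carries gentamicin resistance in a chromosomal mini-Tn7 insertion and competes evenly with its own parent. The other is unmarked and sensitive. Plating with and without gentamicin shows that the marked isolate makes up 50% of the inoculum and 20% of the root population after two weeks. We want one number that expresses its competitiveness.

The usual approach counts resistant colonies as one strain and the remainder as its rival, which fails if cells shed the marker. To see how, let the true final counts be A and B, and let a fraction r of A remain resistant.

Selective plates report rA, and subtraction gives the rival B + (1−r)A. For equal competitors mixed equally, the apparent ratio is therefore r/(2−r). This matters with plasmids, which some wild rhizobia lose even when RK2 par genes are present. One must then measure retention without selection and identify sensitive colonies independently.

Here, however, resistance sits in a stable chromosomal insertion that both daughters inherit at each division. Thus r is effectively 1, and the two counts reduce to A and B. The ordinary calculation stands.

With initial share p₀ and final share p, the index is the final strain ratio divided by the initial one:

[p/(1−p)]/[p₀/(1−p₀)] = (0.20/0.80)/(0.50/0.50) = 0.25.

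The marked isolate has a fourfold disadvantage on these roots. Since it matches its parent, there is no reason to blame the insertion.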